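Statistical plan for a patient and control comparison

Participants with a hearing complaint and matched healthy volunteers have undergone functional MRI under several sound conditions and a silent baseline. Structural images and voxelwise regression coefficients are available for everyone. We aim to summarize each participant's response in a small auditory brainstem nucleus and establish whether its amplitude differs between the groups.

The definition of the nucleus will be treated as a factor in the analysis. Averaging the strongest voxels inside a single tracing assumes that measurement bias is equal across groups, yet changing the boundary can move patients' values further than controls'. Support for this is still sparse, so we will measure it directly.

1. We will prepare a common atlas mask and individual masks drawn without knowledge of group.
2. Each will be summarized by its top 10% of voxels per condition, its top 10% on one omnibus F-test, and all its voxels. The atlas F-selected set is primary, and condition comparisons will use F-selected voxels.
3. Amplitude will be 100 × mean condition coefficient / mean baseline signal in those voxels.
4. With participants and model unchanged, all six versions will be reported with group means, differences and confidence intervals.
5. To isolate the boundary, individual-minus-atlas amplitudes will be compared between groups under the same selection rule.

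A firm conclusion requires agreement in sign and approximate magnitude across masks. Disagreement will be reported as method dependence and will prompt checks of mask volume, registration, temporal signal-to-noise and voxel location.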